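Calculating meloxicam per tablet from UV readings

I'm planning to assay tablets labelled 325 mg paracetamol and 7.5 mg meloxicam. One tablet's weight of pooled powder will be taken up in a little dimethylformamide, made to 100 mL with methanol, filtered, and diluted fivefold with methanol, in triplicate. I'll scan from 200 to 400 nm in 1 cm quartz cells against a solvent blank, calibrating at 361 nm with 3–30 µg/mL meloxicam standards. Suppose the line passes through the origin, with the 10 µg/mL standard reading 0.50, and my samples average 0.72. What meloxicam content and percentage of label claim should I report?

Your calibration slope is 0.050 per µg/mL, so 0.72 corresponds to 14.4 µg/mL, comfortably within range. The effective volume is 500 mL, giving 7.2 mg.

Calibrating with pure meloxicam assumes that nothing else in the tablet absorbs at 361 nm, and your final solution also contains about 650 µg/mL paracetamol, or 4.3 mM. A molar absorptivity of only about 3 L/mol/cm would add 2% to the reading. However, paracetamol peaks near 248 nm, and its weaker shoulder has died away by roughly 320 nm. Its contribution at 361 nm should be a few thousandths of an absorbance unit at most. It will saturate the short-wavelength part of your scan, but that does not affect this reading, and dimethylformamide is also transparent at 361 nm.

The method also assumes that meloxicam has the same ionisation state in samples and standards, since its band shifts with acidity. Paracetamol is far too weak an acid to alter that appreciably, and matching peak positions in your scans will confirm it.

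Report 7.2 mg meloxicam per tablet, or 96% of label claim, with no correction for paracetamol.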